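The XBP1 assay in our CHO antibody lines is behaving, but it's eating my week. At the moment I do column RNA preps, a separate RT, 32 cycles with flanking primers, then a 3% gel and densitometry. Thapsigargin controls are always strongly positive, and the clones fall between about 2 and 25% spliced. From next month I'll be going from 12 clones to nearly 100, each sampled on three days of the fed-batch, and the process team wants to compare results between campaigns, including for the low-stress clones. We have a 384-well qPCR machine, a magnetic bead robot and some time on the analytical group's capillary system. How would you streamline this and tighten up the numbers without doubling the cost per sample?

I'd switch to one-step duplex RT-qPCR, which drops the gel and measures low splicing better.

1. Freeze equal cell numbers in lysis buffer, then extract on the robot with DNase.
2. Run 5 µL duplicates with about 10 ng RNA, using hamster-matched probes for the splice junction and total XBP1. Small volumes offset the probe cost, and 300 samples fit on two plates.
3. Calibrate with spliced RNA standards, checking that 0.5 to 30% mixtures read correctly and unspliced template alone reads below 0.2%.
4. Put single-use aliquots of low and high control RNA on every plate to link campaigns.
5. Bridge to your gels with about 20 existing samples.

If junction specificity disappoints, label one flanking primer with FAM and run roughly 26 cycles for denaturing capillary analysis.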